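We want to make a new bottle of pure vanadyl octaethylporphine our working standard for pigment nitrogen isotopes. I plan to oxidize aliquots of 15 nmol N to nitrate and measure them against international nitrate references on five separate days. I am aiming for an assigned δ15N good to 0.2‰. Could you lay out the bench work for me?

Start by comparing irradiated and unirradiated aliquots from this bottle, and let the outcome choose your preparation. Porphyrins usually get UV before oxidation, but yours is converted almost entirely to nitrate without it by 0.05 M persulfate in 0.5 M NaOH. The lamp costs 6 h per batch, and solvent contributes around 0.13 nmol N per mL, so 5 mL would add about 4% to your nitrogen.

1. Write down how closely yield and δ15N must agree, and allow enough replicates to resolve 0.2‰.

2. Dispense 15 nmol N aliquots from one stock. Each molecule has four nitrogen atoms, so that is 3.75 nmol of pigment. Stay at this load, because a pass will not vouch for a much heavier one.

3. Irradiate half the aliquots for 6 h in dichloromethane. Prepare blanks for each half and take them through everything that half undergoes. A shared blank would confuse solvent nitrogen with improved recovery.

4. Evaporate all vials under high-purity N2.

5. Make the oxidant with 1.35 g recrystallized K2S2O8 and 2.0 g NaOH per 100 mL, and add an equal volume to each vial.

6. Autoclave everything together. A reasonable first setting is 120°C for 55 min, which comes from digesting bulk particles.

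7. Measure nitrate amount, n, and δ15N. With b denoting the matching blank, yield is (n − nb)/15 nmol, and corrected δ15N is (nδ − nbδb)/(n − nb).

8. Compare the halves on both measures. Tight isotope replicates alone are insufficient, since an incomplete reaction can be repeatable.

If the unirradiated half gives less nitrate or a different δ15N, use UV for the assignment. If the halves agree within your limits, run all five days without UV and assign the mean of the calibrated, blank-corrected daily values.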